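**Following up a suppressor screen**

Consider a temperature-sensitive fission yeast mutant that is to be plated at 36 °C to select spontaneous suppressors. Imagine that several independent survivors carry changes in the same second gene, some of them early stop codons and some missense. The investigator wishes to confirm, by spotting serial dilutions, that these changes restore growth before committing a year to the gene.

An apparent null is not guaranteed to behave like a deletion. In haploid S288c budding yeast on high-NaCl plates, an evolved PMR1 start loss confers resistance, although deleting PMR1 confers sensitivity. A similar mismatch could affect a fission yeast suppressor, and checking costs little compared with a year's work.

Engineer one of the stop codons into its native locus in the temperature-sensitive parent, and make the deletion separately. Supply the control with any marker used in the edit. Spot tenfold dilutions of the parent, edited strain, deletion and original suppressor at a permissive temperature and at 36 °C, using the screening medium. A related stress can hide a disagreement.

The next step depends on the plate. Where both constructs match the suppressor, proceed with the deletion. Where the edited strain falls short, look for other contributing mutations, for example by backcrossing and sequencing pools of suppressed and unsuppressed progeny that carry the temperature-sensitive allele. Where only the edited strain matches, accept that allele as sufficient and build the project on exact alleles, retaining the deletion for comparison.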